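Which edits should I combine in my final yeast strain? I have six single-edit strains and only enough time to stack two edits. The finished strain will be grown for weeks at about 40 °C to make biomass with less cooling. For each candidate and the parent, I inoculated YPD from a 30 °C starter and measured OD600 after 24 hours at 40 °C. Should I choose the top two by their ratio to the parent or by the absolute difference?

With a common parent value, both give the same order. The trouble is that your numbers describe the first day in the heat, while your strain must perform for weeks. A useful edit can look just like the parent for a day or two, so you could discard your best candidate.

One reasonable but untested explanation is that all the strains begin with enzymes and lipids made in the starter. These halve per cell with each doubling, and a culture stops doubling when it saturates. Get your ranking from serial cultures instead.

Start five colonies of each candidate and the parent in YPD at 30 °C, treating each as a separate line. Inoculate 20 mL of YPD to OD600 0.1 and shake at 200 rpm at 40 °C, controlled to within 0.5 °C. Check that the parent struggles but still grows.

After each 24 hours, measure OD600 and set up a fresh flask at 0.1. For a 20 mL total, the millilitres to transfer equal 2 divided by the reading. Do this for seven passages, and **do not eliminate anything for looking ordinary in the first two**. Little is known about how the delay varies between edits, so plot the whole series and keep going while densities drift.

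Specify in advance that each line's score is its mean over the last three passages, once growth has settled. Rank the edits by their average score minus the parent's. Compare each with the parent by a two-sided Welch's t-test on five scores per strain, allowing for the six comparisons. Daily readings from one line are not extra replicates.

Choose edits that lead consistently across lines and passages. Retest any abrupt gain in a single line with independent transformants, because a chance mutation will not come along when you rebuild the edit. A 30 °C series will separate heat benefits from general ones. Once you have stacked your pair, test the double the same way, as the effects may not add.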